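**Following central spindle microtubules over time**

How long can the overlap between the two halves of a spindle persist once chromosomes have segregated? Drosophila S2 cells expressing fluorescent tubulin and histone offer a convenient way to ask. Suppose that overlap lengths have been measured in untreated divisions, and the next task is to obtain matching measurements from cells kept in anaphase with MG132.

Give the drug first and choose the cells later. Although waiting for separation seems natural, MG132 needs a head start of roughly 30–60 minutes in S2 cells. Without it, they destroy their remaining cyclin B and finish mitosis. Addition at onset suits faster-responding lines such as human RPE1 and U2OS.

Because a cell's appearance cannot forecast onset that far ahead, save the positions of many metaphases in drug-free medium, with no preference for imminent separation. After one baseline round, add MG132 to 20 µM, start a timer, and leave the drug in. Visit each position about every five minutes. The first cells to divide will usually exit normally, and others will stall in metaphase. Keep those that enter anaphase between about 30 and 60 minutes, and film until at least the two-hour mark.

Evidence for this interval is limited, so check in the first session that these cells keep separated, condensed chromatids without rebuilding nuclei. Measure overlap only before any metaphase-like reorganisation, and interpret it alongside untreated divisions, because Cdk1 activity persists during arrest.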